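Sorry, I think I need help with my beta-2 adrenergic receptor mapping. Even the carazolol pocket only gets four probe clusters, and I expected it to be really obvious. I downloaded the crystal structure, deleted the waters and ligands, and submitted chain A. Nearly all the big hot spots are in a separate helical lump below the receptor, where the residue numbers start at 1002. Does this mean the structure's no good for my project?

Your structure is almost certainly fine. That helical lump is T4 lysozyme, which was inserted in place of most of the third intracellular loop to help the receptor crystallize. It's part of chain A, so it survives the removal of waters and ligands, and it's an easy thing to miss. The mapping distributes a limited number of probe clusters, and the lysozyme has taken most of yours.

The numbering sounds like 2RH1, in which case I'd do the following.

- Delete residues 1002 to 1161, keeping the receptor residues 29 to 230 and 263 to 342. In PyMOL, use "remove resi 1002-1161" and then "remove not polymer" to clear any remaining lipids and additives.
- Leave the gap between 230 and 263 open, with a chain break there. Joining the ends would distort the helices, and you don't need the missing loop to map the carazolol pocket.
- Save a new PDB file and check that the seven transmembrane helices and the small helix 8 remain. Upload that file, since entering the PDB code would bring the lysozyme back.
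- Rerun with the same settings, then overlay the original carazolol on the results.

The carazolol pocket should now be at or near the top of the ranking, with probes around Asp113, Ser203, Phe290 and Asn312. It may appear as two or three neighboring hot spots, so consider them together. Treat any hot spots at the cut ends as likely artifacts, and be cautious about those on the outside of the helices, where the membrane would normally be.

If the pocket is still weak, check that no carazolol atoms remain in the uploaded file, then mask the lipid-facing surface and run it again.

This is an inactive-state structure, so it suits work on antagonists and inverse agonists. If your project concerns agonists, also map an active structure such as 4LDE or 3SN6, removing the lysozyme, nanobody and any G protein first.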